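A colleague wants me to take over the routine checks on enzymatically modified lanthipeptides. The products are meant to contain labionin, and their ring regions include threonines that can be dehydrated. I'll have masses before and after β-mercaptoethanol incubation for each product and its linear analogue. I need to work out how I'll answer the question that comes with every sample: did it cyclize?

The tempting rule is that a reacting product beside an inert analogue means unused dehydroalanine. But a properly closed peptide can give exactly that pattern. In at least one scaffold, dehydrobutyrine following the labionin's central residue accepts the thiol under mild conditions, and the linear version doesn't. I can't assume our peptides match that case, or that their rings protect them, so each needs checking.

What would actually answer the question? An unclosed peptide retains free cysteine, so I'll reserve an aliquot for iodoacetamide and watch for +57.02 Da. Sparse MS/MS cleavage within the rings will support closure. That still leaves lanthionine plus dehydroalanine, at the same mass as labionin, so I need LC-MS after hydrolysis and derivatization too.

I also mustn't write "no dehydrobutyrine" when nothing adds, because it could be unreactive or tied up in a crosslink.

I'll log the +78.01 Da signal as thiol reactivity, and sign off on cyclization only from the cysteine test and the ring analysis.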